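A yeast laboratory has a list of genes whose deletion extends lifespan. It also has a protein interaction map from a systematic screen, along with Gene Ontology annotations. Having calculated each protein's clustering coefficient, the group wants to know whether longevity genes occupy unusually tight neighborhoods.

Deletions alter lifespan through particular processes, and each process has its own wiring. The list therefore inherits clustering from its functions, even under systematic screening or degree matching. Isolating any further difference requires controls with equal functional counts.

Hence minimize Σₜ(Dₜ − Sₜ)², where Dₜ and Sₜ count longevity and control genes carrying broad term t. Because one gene contributes to several terms, you cannot fill them separately. Start with equally many random non-longevity genes and accept only swaps that lower the sum, until it plateaus. Compare clustering against 1,000 independently built sets.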